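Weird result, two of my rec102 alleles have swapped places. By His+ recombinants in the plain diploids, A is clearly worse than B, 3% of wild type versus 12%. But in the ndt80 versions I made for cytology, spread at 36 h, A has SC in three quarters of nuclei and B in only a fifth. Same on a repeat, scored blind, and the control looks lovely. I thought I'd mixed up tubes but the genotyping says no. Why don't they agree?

Most likely both results are right, and the arrest changes what you are measuring. Plain diploids have a limited window for making breaks before Ndt80 ends prophase, whereas ndt80 cells can probably keep making them for many hours. Some weak alleles gain a lot of synapsis from this and others hardly any, so A could overtake B by 36 h. Your control won't show it, because wild type already makes enough breaks.

The next possibility is that His+ frequency misrepresents the genome. It reports conversion at one locus, while synapsis needs interhomolog events on many chromosomes. Also check that both assays used the same temperature and medium, since partial alleles can be sensitive to either.

Rank the alleles in the plain diploids. Spread them through prophase, stain for Red1 and Zip1, and score SC in at least 100 Red1-positive nuclei at each strain's peak, checking neighbouring time points. Red1 picks out prophase nuclei without an arrest, so if they are scarce, scan more spreads.

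To test the explanation, measure both things in the same ndt80 cultures. At about 0, 6, 12, 24 and 36 h, make spreads and return cells to growth on medium with and without histidine, normalising to viable counts. This needs the heteroalleles in those strains.

If A overtakes B in both readouts, time explains it. If A synapses well but stays low for His+, check a second locus or count Zip3 foci. If B synapses early and then declines, suspect SC maintenance or deteriorating cells. Meanwhile, treat 36 h SC as what each allele can do given extra time, and check that the scored Zip1 forms at least two lines, since a polycomplex can look linear.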